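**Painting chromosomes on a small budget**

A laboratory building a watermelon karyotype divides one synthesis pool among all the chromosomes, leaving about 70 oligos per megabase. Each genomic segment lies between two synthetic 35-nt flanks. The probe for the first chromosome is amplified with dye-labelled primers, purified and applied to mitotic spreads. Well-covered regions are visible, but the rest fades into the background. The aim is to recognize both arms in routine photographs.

A double-stranded probe of this kind should be hybridized with four secondary oligos, comprising the two flank sequences and their reverse complements. Each probe strand anneals to the chromosome and leaves its own two flanks exposed. The intuitive set of two secondaries thus leaves half the sites vacant. Although the full set contains complementary pairs, their annealing in solution does not erase its advantage.

With labelled primers and secondaries labelled at both ends, the upper limit is:

Dyes per strand = 1 + 2 × (flanks occupied).

Full coverage permits five dyes, compared with three at half coverage. Actual gains may be smaller.

Design each secondary as a 33-mer, excluding the 2 nt closest to the genomic segment, and match its fluorophore to the primers. Combine about 1 µL of a 10 µM premix with 1 µL of probe in standard hybridization mix, to a final 18–20 µL. Denature them together, incubate on the denatured preparation overnight at 37°C, and wash. Strand separation is unnecessary.

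Because validation is limited, test new material with zero, two and four secondaries under equal exposure.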